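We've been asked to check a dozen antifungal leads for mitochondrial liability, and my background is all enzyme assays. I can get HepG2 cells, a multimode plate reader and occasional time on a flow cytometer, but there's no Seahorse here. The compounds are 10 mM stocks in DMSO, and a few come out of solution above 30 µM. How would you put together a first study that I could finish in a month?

I would build the study around a glucose versus galactose ATP assay, then follow up with membrane potential. HepG2 cells can survive mitochondrial damage on glucose, but galactose makes them depend on respiration, so mitochondrial toxicants become more potent.

Spend the first ten days expanding and adapting cells and trying the controls. Use glucose-free DMEM with 10% dialyzed serum, 2 mM glutamine and 1 mM pyruvate, plus either 25 mM glucose or 10 mM galactose. Meanwhile, check each compound for crystals after 24 hours in medium at 37 °C.

Over the next ten days, do three independent runs. Seed 10,000 cells per well in white 96-well plates, filling the edge wells with buffer. The next day, dose in triplicate with eight threefold dilutions from 30 µM, or lower if solubility requires, keeping DMSO at 0.3% throughout. Include rotenone or antimycin A titrated from 1 µM as a positive control, and digitonin, which should kill equally in both media. Read ATP with CellTiter-Glo at 24 hours, normalizing to vehicle in each medium. An IC50 at least threefold lower in galactose is a flag, and twofold deserves follow-up.

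In the final week, treat cells with each lead for one to two hours, adding 20 nM TMRM for the last 30 minutes. Run them on the cytometer with TMRM still in the buffer, gating out dead cells. Use 10 µM FCCP as the depolarized control, and include treated, unstained cells to catch compound fluorescence. Early signal loss in live cells supports a direct mitochondrial effect. If cytometer time falls through, increased lactate in glucose medium is useful supporting evidence from the plate reader.

Report inactive compounds as negative up to their highest soluble concentration, and compare that with their antifungal MICs, remembering that serum binding can hide activity. If any lead targets protein or DNA synthesis, add a seven-day exposure, because 24 hours will miss effects on mitochondrial biogenesis.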